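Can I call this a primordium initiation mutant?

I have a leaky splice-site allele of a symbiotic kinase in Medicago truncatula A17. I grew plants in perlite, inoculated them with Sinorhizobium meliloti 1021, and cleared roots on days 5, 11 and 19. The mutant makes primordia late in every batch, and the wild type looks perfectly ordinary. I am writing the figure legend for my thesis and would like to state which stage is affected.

"Initiation mutant" could name the wrong stage. Strain 1021 suits A17 relatively poorly and can exaggerate a leaky allele's early delay, concealing later defects while wild-type timing looks fine. Extra batches cannot reveal that.

Inoculate both genotypes side by side with 1021 or the highly compatible S. medicae WSM419 at matched density. Count primordia, white nodules and pink nodules around days 4, 10 and 18, and test whether the mutant's deficit changes with strain. This effect is thinly documented, so your delay may persist. Until you know, write "primordia were delayed with the suboptimal strain 1021."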